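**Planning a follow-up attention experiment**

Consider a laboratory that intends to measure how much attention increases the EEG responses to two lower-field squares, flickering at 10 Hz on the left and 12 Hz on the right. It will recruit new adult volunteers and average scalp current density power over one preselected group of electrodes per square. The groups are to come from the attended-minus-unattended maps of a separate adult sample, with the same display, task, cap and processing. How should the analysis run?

Preselecting electrodes causes trouble when response strength is used as a guide to where attention acts. With this display, scalp current density responses peak contralateral to each square, whereas the attention increase appears ipsilaterally. Electrodes chosen for their large signal can therefore miss it, and an investigator without prior knowledge of its location should use a cluster-based permutation test across the scalp.

Here the groups come from maps of the attention difference itself, in independent and comparable data. A predefined region is appropriate, regardless of what produces the effect. The ordinary analysis can proceed as follows.

1. Record the electrode lists, time window, rejection criteria and primary measure before examining the new data.
2. Remove trials with artefacts or breaks in fixation, repair bad channels, and compute scalp current density with the same settings as for the separate sample.
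3. Sort the trials for each square according to whether it was attended. A leftward cue makes the 10 Hz square attended and the 12 Hz square unattended. Match the trial counts, since these influence both evoked power and coherence estimates.
4. At each listed electrode, average the flicker-aligned trials and take the squared Fourier magnitude at the tag to obtain evoked power. For inter-trial coherence, scale each trial's Fourier coefficient to unit length, average the coefficients, and take the magnitude.
5. Average each measure over its electrode group, leaving one value per participant, square and condition.
6. Compare attended with unattended values using paired tests, corrected for the number of planned comparisons.
7. Report the mean differences and confidence intervals, and state where the electrode groups came from.

Because the new volunteers play no part in choosing the electrodes, their noise cannot inflate the estimate through selection. The laboratory should use its predefined groups as planned.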